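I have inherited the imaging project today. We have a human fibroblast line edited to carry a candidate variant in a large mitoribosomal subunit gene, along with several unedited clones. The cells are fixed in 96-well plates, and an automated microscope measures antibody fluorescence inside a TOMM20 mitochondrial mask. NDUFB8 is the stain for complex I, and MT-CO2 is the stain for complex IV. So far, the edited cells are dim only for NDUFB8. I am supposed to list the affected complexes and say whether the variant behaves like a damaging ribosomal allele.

My first impulse is to write "complex I only," but what have we actually learned about complex IV? We have measured the amount of one protein. MT-CO2 can be maintained in fibroblasts with a serious mitoribosomal defect even when complex IV is deficient. A microscope shares that blind spot with a blot, and imaging more cells will not remove it. Perhaps residual synthesis sustains a long-lived protein, although that idea is untested. I would need pulse labeling to say anything about translation.

For now, I will enter "undetermined" and hold nothing against the variant.

My priority is to add COX4 staining and grow unfixed cells for respiratory chain enzyme assays. COX4 is nuclear-encoded, but it can fall when complex IV is lost. It needs separate wells, or a different antibody host and channel. I must also make sure that nobody uses it to define the mask or normalize intensity.

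I will set the rules now. Activity under our reference range means deficiency. Either marker falling below the unedited range across independent cultures means reduced abundance. I will write "unaffected" only with normal activity and several normal subunits.

If I can get mass spectrometry time, I will plot log2(edited/control mean) for all subunits, sorted by respiratory complex and by large or small ribosomal subunit. I want to see whether whole groups move, including complex III, while complex II stays put.

Then I need a rescue. Edited and unedited cells will each receive wild-type cDNA or control vector, and I will compare the genotypes within each vector. Real consequences of the variant should improve with the cDNA alone. I will include maximal respiration and spare capacity, since basal rates could hide recovery.

The precedent is slim, and COX4 might also miss a defect. I therefore need the enzyme result however the new images look, and my conclusion will cover only these fibroblasts.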